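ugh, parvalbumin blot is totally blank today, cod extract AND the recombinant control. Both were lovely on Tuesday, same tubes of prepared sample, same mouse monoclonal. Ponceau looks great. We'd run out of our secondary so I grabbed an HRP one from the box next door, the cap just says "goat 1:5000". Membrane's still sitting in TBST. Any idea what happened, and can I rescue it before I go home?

It's most likely the wrong secondary, and yes, you can probably rescue it in about 90 minutes. "Goat" could mean anti-goat, or something raised in goat such as anti-rabbit, and neither would detect your mouse monoclonal. Your primary should still be bound, so don't strip the membrane.

Borrow an HRP conjugate that explicitly says anti-mouse IgG. Rinse the membrane in fresh TBST, then incubate for 45 to 60 minutes at room temperature in your usual blocker at the recommended dilution, typically 1:5,000. Keep azide out, since it inhibits HRP. Wash three times for five to ten minutes and develop.

While it incubates, add a microlitre of the diluted secondary to a little freshly mixed ECL and image it. It should light up, and if it doesn't, try fresh substrate, then another conjugate. You can also dot a microlitre of primary stock onto scrap nitrocellulose, dry and briefly block it, then process it alongside. A bright dot with a blank blot points to today's primary incubation, so put the membrane in freshly diluted primary overnight at 4 °C.

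If nobody has any anti-mouse tonight, leave the membrane covered in TBST in the fridge and go home. It will keep for several days, and you can repeat the primary once you have the right secondary.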